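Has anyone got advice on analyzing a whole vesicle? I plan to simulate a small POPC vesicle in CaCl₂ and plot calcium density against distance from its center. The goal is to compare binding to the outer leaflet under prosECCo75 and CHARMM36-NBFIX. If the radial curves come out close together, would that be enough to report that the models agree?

It would not be enough. On flat POPC bilayers, close density curves hide much weaker calcium binding with NBFIX. A vesicle goes beyond that case, so start with contacts and check whether the gap persists under curvature.

Find all Ca²⁺ ions no more than 0.325 nm from an outer-leaflet phosphate or carbonyl oxygen, without counting any twice. Divide their time-averaged number by the lipids in that leaflet, and plot it against the external concentration well away from the vesicle. Report agreement only if those values match at the same concentration.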